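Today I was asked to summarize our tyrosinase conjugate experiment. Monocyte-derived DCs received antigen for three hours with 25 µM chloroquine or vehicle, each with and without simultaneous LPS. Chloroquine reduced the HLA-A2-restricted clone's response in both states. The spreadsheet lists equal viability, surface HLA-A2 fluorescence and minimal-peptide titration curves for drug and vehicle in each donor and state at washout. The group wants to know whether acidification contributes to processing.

Chloroquine can mislead when it lowers surface MHC-I and a saturating peptide control conceals the loss. Here, HLA-A2 was measured under the assay conditions and held steady, as did responses to dilute peptide, so that explanation doesn't fit.

I'll take the ordinary reading and write that the data support a role for endosomal acidification in processing this conjugate. TLR4 stimulation can change the route, but both states were tested, so the statement covers both. Whether the proteasome also contributes is a separate question. The summary can go out today.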